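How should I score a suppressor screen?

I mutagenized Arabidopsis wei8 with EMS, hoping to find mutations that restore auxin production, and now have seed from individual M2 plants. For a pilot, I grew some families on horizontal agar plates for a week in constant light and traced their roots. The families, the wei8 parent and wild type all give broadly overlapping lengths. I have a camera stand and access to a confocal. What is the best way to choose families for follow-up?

Best answer: It is tempting to keep the families with the longest roots, but you would mostly select unrelated variation. Your parent already looks nearly wild type, leaving a suppressor little to correct.

What matters most is growing the seedlings vertically, with darkness followed by light. That schedule shortens wei8 roots on horizontal plates, but on upright plates it severely disturbs gravitropism and makes meristems degenerate. You do not need tar2 in the background.

1. Pour MS plates with 1% sucrose and about 1% agar. Sow wild type, parental wei8 and test families in a row on the surface of each replicate.
2. Stratify at 4°C for three days, then give two hours of light to trigger germination.
3. Rack the plates vertically in the dark at about 22°C for three days.
4. Transfer them, still vertical, to continuous light for four days.
5. Take photographs before touching anything. Measure root length, and divide the vertical drop from base to tip by that length. Values near one mean straight downward growth.
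6. Stain tips with propidium iodide and use the confocal to record meristem size and the proportion that have degenerated.
7. Read the controls first. Wild type should head downward with orderly tips, and the parent should be plainly defective. If they look similar, try both orientations with different light schedules and use whichever combination distinguishes them best.
8. Keep families with straighter roots and healthier meristems than the parent. Include partial improvements, since genetically boosting auxin production is known to give partial rescue.
9. Measure auxin in candidates harvested under the same conditions, because altered transport or signaling could also change these traits. Report orientation and light history with your figures.

The benefit of upright plates is documented mainly by one laboratory's images. Before scaling up, count how many parental seedlings escape the defects, since escapers will resemble suppressors.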